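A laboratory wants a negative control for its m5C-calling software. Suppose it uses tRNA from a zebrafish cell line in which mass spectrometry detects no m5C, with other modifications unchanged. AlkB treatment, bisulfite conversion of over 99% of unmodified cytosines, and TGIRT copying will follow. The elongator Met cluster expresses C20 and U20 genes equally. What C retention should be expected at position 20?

Model answer. Unconverted cytosine is the familiar source of background, but at this efficiency it contributes under 1%.

The scored population, however, contains two different bases. Removing a true signal from one component of a mixture does nothing to errors made on the other, so a real negative can still read positive.

The U20 transcripts keep their modification, probably acp3U. It resists AlkB, and TGIRT often inserts G opposite it, giving C in the read. The laboratory might wrongly infer residual methylation or failed conversion.

Expect appreciable retention, created by the U20 members. It should be about half their misreading rate, so an illustrative rate of 30% gives 15%, which a dilution correction would double. The actual rate must be measured in an AlkB-only library, using U20 reads identified at other positions. Bisulfite reads independently assigned to C20 genes should fall to background. The software should flag this mixed position and withhold an m5C call.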